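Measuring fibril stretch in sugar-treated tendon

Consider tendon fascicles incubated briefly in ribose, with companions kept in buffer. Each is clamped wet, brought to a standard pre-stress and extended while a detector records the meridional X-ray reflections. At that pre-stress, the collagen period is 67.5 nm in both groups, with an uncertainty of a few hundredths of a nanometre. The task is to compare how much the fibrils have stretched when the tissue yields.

Fibril strain expresses the period D relative to its value at pre-stress, D₀. Comparing strains becomes ambiguous when a treatment moves that reference, as concentrated methylglyoxal can, because a fibril that begins shorter registers more strain on reaching the same period. Here the references agree, and their uncertainty is tiny beside the two or so nanometres that native fibrils gain before yield. Ordinary strain is therefore adequate.

For every frame, calculate ε = (D − D₀)/D₀ using the specimen's own D₀. Find yield on the tissue stress–strain curve by drawing a line parallel to the linear region, offset by 0.2% strain, and take ε from the frame at the intersection. Examine the reflection in that frame, since a split peak represents two populations and needs two Gaussians.

Compare yield strains in a model containing treatment and experimental batch, and report the difference with its confidence interval. State the shared starting period as well. With that common origin, a larger strain also means that the fibrils have reached a longer period.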